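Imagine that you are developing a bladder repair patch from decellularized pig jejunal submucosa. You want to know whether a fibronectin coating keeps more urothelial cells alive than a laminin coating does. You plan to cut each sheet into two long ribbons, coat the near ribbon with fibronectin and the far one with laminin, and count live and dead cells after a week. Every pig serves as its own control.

Someone who knows this tissue will notice the direction of that cut. The sheet has a smooth region beside a wrinkled one, so a long cut can hand each coating a different surface. Human umbilical vein endothelial cells in static culture can survive much better on the smooth part, although both parts can pass the DNA limit and look the same in sections and collagen images. Nobody knows why.

Do urothelial cells care? They may or may not, and your design cannot tell you, because coating and position always change together. Bringing in more pigs leaves them just as entangled.

So let the visible boundary guide your scalpel. Cut several pieces from each region, and draw lots for the coatings within each pig and region. You now have four groups. On day 7, compare fibronectin with laminin on smooth tissue, and then on wrinkled tissue.

If you would like to pool regions later, first put both from about three pigs through one protocol and seed your urothelial cells. Unless the day-7 gap is clearly small beside the coating effect, keep both regions and analyze them separately.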